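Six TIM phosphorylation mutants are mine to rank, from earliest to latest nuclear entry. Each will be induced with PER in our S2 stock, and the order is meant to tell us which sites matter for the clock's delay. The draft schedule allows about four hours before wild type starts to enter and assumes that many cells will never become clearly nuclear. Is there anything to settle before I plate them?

That baseline needs checking first. In one similarly slow subline, added importin α1 gets PER and TIM into nuclei sooner and more completely. My own bet is that those cells make too little of it. Extra importin α1 doesn't change period in flies, so my ranking could reflect our culture more than the clock. I'll give wild-type PER and TIM either constitutive, full-length importin α1 or matched empty vector, then score blind at two, four and eight hours. No effect means I omit it. Better entry means I rank all six both ways and report the dependence on importin dose.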